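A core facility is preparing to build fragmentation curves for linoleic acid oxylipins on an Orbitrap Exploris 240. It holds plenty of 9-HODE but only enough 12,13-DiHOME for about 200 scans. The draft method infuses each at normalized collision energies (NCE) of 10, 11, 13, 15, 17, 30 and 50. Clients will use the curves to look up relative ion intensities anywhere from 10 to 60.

Question 1: What could these seven settings fail to capture?

They could miss most of the change. On a different instrument, the Q Exactive HF, lipid mediators often show a plateau of nearly constant relative intensities below about NCE 18. That finding is not established for the Exploris, but if it carries over, the draft supplies only three distinct spectra. The facility should examine the low range before crowding or skipping it.

Question 2: What should be acquired for each compound?

Sweep 9-HODE from 10 to 60 in single units, taking about 16 scans each. For 12,13-DiHOME, begin with about 15 scans each at 10, 14, 18, 20 and 24. Retain low points if 10, 14 and 18 differ beyond scatter, and probe higher if all five coincide. If change appears around 18 to 24, try one plateau point with close sampling above it, as an unproven economy. An edge at 18 suggests 10, 18, 20, 22, 24, 27, 32 and 40, continuing toward 60 while any fragment rises.

Question 3: How do the scans become lookup values?

Borrow the Q Exactive HF recipe. Extract ions within 5 ppm, express each as a fraction of its scan's summed intensity, and fit

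I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

where E is NCE and s, δ, μ and σ control height, shift, position and width. Use more than four energies, treating a plateau as one. Constrain σ and E+δ to be positive, run bounded least squares over a grid of starts, and take the lowest Akaike information criterion.

Plot residuals against energy, watching both ends. Full sweeps on the HF generally stay well within 0.1 in relative intensity, which offers a comparison. If the low end misses, test whether excluding plateau points improves residuals above the edge. Give clients measured intensities inside any plateau and fitted ones only above it.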